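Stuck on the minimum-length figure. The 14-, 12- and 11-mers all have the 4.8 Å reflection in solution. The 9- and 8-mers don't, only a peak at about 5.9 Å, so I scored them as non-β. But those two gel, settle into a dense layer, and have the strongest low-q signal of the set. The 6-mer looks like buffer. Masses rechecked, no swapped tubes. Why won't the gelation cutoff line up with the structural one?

The cutoffs probably disagree because the 9- and 8-mers are false negatives. Gelation and strong low-q scattering show that they assemble, and β-sheet fibrils can lack the 4.8 Å reflection.

There are three explanations worth testing:

1. Most likely, the shorter peptides form differently packed β-sheets, which would fit the dense layer. Obliquely packed strands can stay 4.8 Å apart without giving that reflection. The 5.9 Å peak may be sheet stacking, even below the usual 8 to 12 Å, though that is tentative without aligned diffraction. Compare it with the blank to exclude a subtraction artifact.
2. Most of the ordered material sits below the beam. A few large suspended aggregates can still dominate low q while giving little wide-angle signal. Measure the dense layer directly, using the supernatant as background.
3. The assemblies are aligned ribbons or plates whose 4.8 Å reflection misses your detector or integration sector. Check the 2D images and rotate the sample.

I would score structure by FTIR, with the 11-mer as a positive control. Remove TFA and use D₂O, matching the WAXS concentration, pH and age. A strong, narrow band near 1620 cm⁻¹, plus fibrils by cryo-EM, would put your β cutoff at eight residues or fewer, even without the reflection. If the band is absent too, the two cutoffs may really differ. Dried fiber diffraction is a fallback, though drying can create β-structure.

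For now, plot gelation and structure separately and mark those two as "assembled, different packing, β-sheet not excluded". Label the 6-mer "no assembly detected at this concentration", and test a 7-mer to locate the boundary.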